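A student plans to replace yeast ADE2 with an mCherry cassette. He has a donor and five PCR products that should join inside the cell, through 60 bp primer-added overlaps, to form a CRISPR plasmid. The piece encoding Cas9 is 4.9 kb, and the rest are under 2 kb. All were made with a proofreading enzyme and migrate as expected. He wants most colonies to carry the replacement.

**1. Why might these fragments give many unedited colonies?**

The longest may have incomplete overlaps. Losing 60 bp from 4.9 kb is invisible on a routine gel, and cells can survive selection by circularizing the marker and origin without Cas9. This can cost more edits than point mutations do.

**2. What should he do before transforming?**

He should use each purified, diluted product as template for primers of about 20 nucleotides that match its outermost bases. Tailed primers are unsuitable because they replace whatever is missing. He should include a blank and, ideally, an assembled plasmid. A band from the plasmid but none from the fragment suggests incomplete ends, while failure of both calls the assay into question. Passing means only that some molecules are whole.

**3. How should he respond if the Cas9 piece fails?**

He should amplify the original template with another polymerase, for example PrimeSTAR GXL, even if it is less accurate, and repeat the check. Evidence favoring any particular enzyme is thin, so he should confirm the benefit by dividing edited colonies by total colonies.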